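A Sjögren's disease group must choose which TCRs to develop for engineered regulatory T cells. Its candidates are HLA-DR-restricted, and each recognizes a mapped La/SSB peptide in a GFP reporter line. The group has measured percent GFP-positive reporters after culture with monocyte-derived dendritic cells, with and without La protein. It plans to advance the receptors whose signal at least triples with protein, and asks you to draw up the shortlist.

**1. Could the tripling rule exclude a good candidate?**

Yes. Dendritic cells make La and may already display its peptides. A truly autoreactive receptor can then fire in both wells, giving a ratio near one.

**2. What should be measured before choosing?**

Give unloaded cells, as well as loaded ones, anti-HLA-DR or its isotype at 10 µg/mL. Repeat with the same donor's monocytes or blood mononuclear cells, whose weaker presentation may leave the effect of added La visible. For each receptor and presenter, calculate loaded minus unloaded, and unloaded with isotype minus unloaded with blockade. Take cutoffs from replicate scatter and an irrelevant TCR, and culture reporters alone to detect tonic activity.

**3. Which receptors stay on the shortlist?**

Keep those with a blockable gain after loading. Also keep those with a high, blockable baseline, and judge their response to added La on the quieter presenters. How often this second pattern occurs is unknown. It could also reflect alloreactivity or cross-reactivity, so before development, test donors sharing only the restricting allele and knock down La in the presenters.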